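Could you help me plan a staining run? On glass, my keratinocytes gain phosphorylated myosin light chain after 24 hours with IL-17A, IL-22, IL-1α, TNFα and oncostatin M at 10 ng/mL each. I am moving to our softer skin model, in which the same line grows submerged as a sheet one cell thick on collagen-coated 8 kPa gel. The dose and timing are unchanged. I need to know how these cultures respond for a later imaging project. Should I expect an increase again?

Yes, plan on an increase. These cytokines can lower myosin phosphorylation once keratinocytes form stratified epidermis, where the upper cells depend on junctions for anchorage. Your sheet is one cell thick and attached to matrix, and such monolayers keep the increase on soft gels, including at 8 kPa.

Go ahead with your usual protocol. Fix treated and untreated gels at 24 hours, image them with identical settings, subtract background and divide the treated mean by the control mean. Repeat with independent cultures to find the size of the rise.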